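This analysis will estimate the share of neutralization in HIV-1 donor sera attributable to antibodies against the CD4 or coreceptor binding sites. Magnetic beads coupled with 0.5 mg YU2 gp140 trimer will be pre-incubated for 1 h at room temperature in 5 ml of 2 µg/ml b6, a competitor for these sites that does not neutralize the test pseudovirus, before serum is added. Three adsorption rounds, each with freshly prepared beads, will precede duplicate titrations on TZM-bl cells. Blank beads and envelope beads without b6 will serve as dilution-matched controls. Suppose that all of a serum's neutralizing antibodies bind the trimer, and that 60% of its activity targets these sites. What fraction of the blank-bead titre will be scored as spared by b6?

The intended result is that b6 covers the relevant sites, leaving 60% of the activity in solution. That requires enough b6 to occupy nearly every site on the beads.

The beads carry 0.5 mg of gp140. At roughly 140 kDa per protomer, that is about 3.6 nmol of sites. The 5 ml of b6 contains only 10 µg of IgG, about 0.067 nmol, or 0.13 nmol of binding arms. Although 2 µg/ml, roughly 13 nM, could saturate a trace of antigen, these beads will strip b6 from solution while only about 2 to 4% of their sites become occupied. Longer incubation cannot help, and each fresh batch repeats the shortfall.

Coupling could hide or damage some epitopes, but more than 95% would have to be lost for b6 to suffice. Even if only a fifth remained accessible, over 80% of those would stay free. Carryover of b6 should matter little because it does not neutralize the test virus, while the blank beads account for dilution and nonspecific loss.

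The fraction scored as spared will therefore be close to 0%, rather than 60%. Three rounds should deplete the serum about equally with or without b6, falsely suggesting that these sites contribute almost nothing. The remedy is a molar excess of b6, roughly 2 to 5 mg per 0.5 mg of gp140, kept present during adsorption, or much less antigen if depletion remains complete. Blocking should be confirmed by showing that a known CD4-binding-site neutralizing antibody survives all three rounds.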